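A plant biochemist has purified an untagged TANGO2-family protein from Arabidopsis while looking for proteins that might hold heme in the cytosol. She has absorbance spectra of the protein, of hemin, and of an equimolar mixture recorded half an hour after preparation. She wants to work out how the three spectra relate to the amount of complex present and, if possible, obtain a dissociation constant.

Absorbances add. Subtracting the buffer-corrected spectra of both components from that of the mixture therefore leaves approximately ΔA = Δε × l × C, where C is complex concentration, l is path length, and Δε is the change in absorptivity on binding.

However, C starts at zero and depends on time. A tiny ΔA can mean either little affinity or an unfinished reaction. With ferric hemin, a TANGO2-family protein may need more than four hours to show a Soret peak, and reductant can make that peak earlier and larger. Neither her half-hour scan nor a rapid titration separates these possibilities. The procedure follows from this.

1. Mix 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl. Prepare versions with and without 5 mM fresh DTT.
2. Prepare each component alone under both conditions. DTT can alter heme in air, so subtraction requires controls of equal age.
3. Incubate in darkness at 20 °C, scanning 300–600 nm immediately, at 30 minutes, and hourly for six hours.
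4. Plot ΔA near 412 nm against time, and choose the better condition and its plateau time.
5. Incubate separate tubes containing 0–30 µM hemin accordingly.

For one site at equilibrium, Kd = (P − C)(H − C)/C, where P and H are total protein and heme. Setting S = P + H + Kd gives C² − SC + PH = 0. Taking the smaller root, with ΔA/ΔAmax = C/P, yields the equation to fit:

ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P).

Report Kd as apparent. Check an identically incubated nonbinding protein, and confirm by tryptophan quenching corrected for heme absorbance. The expected timing comes chiefly from one bacterial homolog, so her own time course must decide the incubation.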